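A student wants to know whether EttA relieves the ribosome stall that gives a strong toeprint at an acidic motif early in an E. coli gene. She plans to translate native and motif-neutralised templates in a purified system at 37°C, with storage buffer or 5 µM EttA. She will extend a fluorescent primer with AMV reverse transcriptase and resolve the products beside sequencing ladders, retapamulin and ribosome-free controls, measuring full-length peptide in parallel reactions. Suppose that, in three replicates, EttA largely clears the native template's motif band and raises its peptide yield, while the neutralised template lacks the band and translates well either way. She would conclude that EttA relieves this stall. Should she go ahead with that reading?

A toeprint reports where ribosomes sit when reverse transcriptase reaches them, so a band can fade because ribosomes move on or because fewer arrive. The second possibility matters because EttA acts on ribosomes near the start of translation and can restrain them when ADP is high. A purified reaction consumes nucleotides as it incubates, and 5 µM EttA adds to the demand for ATP. However, blocked initiation or exhausted energy should reduce peptide output. Here the native template yields more, and the neutralised template translates well with EttA present.

A stalled ribosome might instead drop its peptidyl-tRNA or split, which is plausible for an early acidic sequence. If EttA merely promoted that loss, the band would fade, but the abandoned chains would not become full-length product. Freed ribosomes could make more attempts, yet they would meet the same motif, so improved passage is the simpler explanation for both observations.

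The complexes must also persist through primer extension, during which translation may continue or ribosomes may detach. The strong band in the buffer reaction shows that the stall is detectable after this handling. EttA could conceivably disturb the complex or the reverse transcriptase during that step, but neither would raise peptide yield in parallel reactions measured without primer extension.

The band could also reflect RNA structure, which neutralising the motif might alter. The ribosome-free control tests for that, while retapamulin holds ribosomes at the start codon and tests whether the band requires elongation. The ladders establish its position, and the storage buffer control covers salts and glycerol added with the protein.

No alternative explains the lost band, the increased product and the dependence on the motif as well as stall relief does. She should go ahead with her reading, and can be fairly confident that EttA relieves this stall in the purified system at the concentration tested.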